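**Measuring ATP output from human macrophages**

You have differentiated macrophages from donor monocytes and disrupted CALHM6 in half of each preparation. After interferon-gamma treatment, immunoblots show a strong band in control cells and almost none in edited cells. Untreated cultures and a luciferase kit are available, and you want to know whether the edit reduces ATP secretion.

**Likely trap:** Brief calcium removal releases ATP through CALHM1 but gives no detectable CALHM6-dependent release, however strong the band. CALHM6 probably stays inside the cell until recruited to the surface.

**Remedy:** Collect ATP for hours while the cells become activated.

1. Seed about 150,000 resting cells per well in 48-well plates, using ordinary calcium-containing medium without chelator.
2. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together. The last slows ATP breakdown and must remain throughout.
3. Give parallel control and edited wells only the inhibitor.
4. Leave everything for three hours at 37°C. Washing or feeding would discard the ATP.
5. Read supernatants by luciferase against nanomolar standards in matching medium.
6. Subtract the stimulation-induced rise in edited cells from the rise in controls.

**Checks:** Measure LDH, because slight lysis can imitate secretion, and confirm that spiked ATP survives the incubation. These conditions rest on limited mouse evidence, so run a time course in your human cells before trusting a negative result.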